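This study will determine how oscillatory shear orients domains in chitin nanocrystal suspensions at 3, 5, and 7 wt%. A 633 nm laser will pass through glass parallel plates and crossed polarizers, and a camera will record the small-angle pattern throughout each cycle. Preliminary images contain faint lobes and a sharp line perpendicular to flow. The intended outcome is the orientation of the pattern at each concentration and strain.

The source of the line will be established first, because the fixture can create the same pattern as flow-aligned domains. Sample-free images will be collected every 15° of lower-plate rotation, and then of upper-plate rotation, at the experimental beam position, polarizer setting, exposure, and gain. A single background subtraction will not be used, since the illuminated patch of glass changes with angle.

Streaks in any blank will prompt cleaning or repositioning and fresh measurements. Remaining artifacts will be masked with sectors sized from the blanks, fixed across all compared images, and coded as missing. A line absent from all blanks will be retained, and will be interpreted if it survives cleaning and reloading and responds reproducibly to strain.

Azimuthal profiles will use one band of q = (4π/λ)sin[arctan(r/L)/2] clear of the beam stop, for wavelength λ, radial distance r, and sample-to-screen distance L. Lobe angles will be reported only when all peaks are reproducible, opposite peaks lie about 180° apart, and modest mask changes leave them stable. Obscured peaks will be listed as unresolved. Captions will identify the control, confirmed artifacts, and masked sectors.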